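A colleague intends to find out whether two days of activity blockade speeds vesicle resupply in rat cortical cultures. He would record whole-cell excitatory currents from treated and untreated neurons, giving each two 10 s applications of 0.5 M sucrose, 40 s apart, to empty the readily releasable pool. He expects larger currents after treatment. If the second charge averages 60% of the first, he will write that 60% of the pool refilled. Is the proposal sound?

Dividing the second charge by the first is customary, but it assumes that the electrical path from pipette to cell stays constant. In inhibitory recordings from cultured mouse hippocampal neurons deficient in synaptotagmin-1, -7 or both, the resistance of that path, called access resistance, roughly doubles under this protocol. Whether rat excitatory recordings share the rise is unsettled. If they do, circuit theory predicts understated recovery, especially for larger currents, which could hide faster resupply in his treated cells. He should add these steps.

1. Cancel pipette capacitance and deliver a 5 mV hyperpolarizing step 100 ms before each application. Access resistance is approximately the step size divided by the peak capacitive current. Report both values and their ratio for each group.

2. If resistance rises, repeat the protocol on fresh cells with isotonic solution. A rise there too means that delivery or patch stability needs work, whereas a rise confined to sucrose implicates the sucrose solution.

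3. Whether or not it rises, multiply each response's current I by the uncompensated resistance R. Compare this voltage error with the driving force V, the difference between holding and reversal potentials. This comparison matters most here, because equal resistance changes need not distort unequal currents equally.

4. If errors are appreciable, first try series resistance compensation, readjusted before each application. Also correct every point to I/(1 − IR/V), using magnitudes, and only then subtract the steady current and integrate. The formula assumes a linear conductance and leaves out dendritic voltage errors and resistance changes within an application.

With negligible errors in both responses, his ratio needs no resistance correction. With appreciable errors, he should call it relative recovery at 40 s, and use raw ratios as a rough comparison only if the groups match in both resistance change and voltage error. If either differs, he should claim only a treatment effect that survives step 4.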